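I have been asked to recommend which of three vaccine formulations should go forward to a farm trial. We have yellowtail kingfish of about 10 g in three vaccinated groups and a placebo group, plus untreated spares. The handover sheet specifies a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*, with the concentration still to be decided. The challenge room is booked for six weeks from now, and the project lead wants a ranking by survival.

I can only rank these vaccines if plenty of placebo fish succumb. My first instinct is to strengthen the bath until they do, but intact kingfish skin and mucus seem to keep this organism out. Even at 10⁷ CFU/mL I should expect a few scattered deaths, leaving all three products looking alike. A small, uniform wound is what should make mortality follow dose, so I need to settle that first.

This week I will confirm that our ethics approval includes wounding. Any implanted tags must go in early enough to heal for two to three weeks.

Three weeks out, I will pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on wounded spares, about 20 per dose over two tanks, with intact fish for comparison. The support for wounding is narrow and does not extend to vaccine protection, so I want to see mortality rise with dose in both replicates with our isolate. I am aiming for 60–80%, and will pencil in 10⁶–10⁷ CFU/mL.

On the day, someone blind to the groups will anesthetize each fish and make one 1–2 mm scalpel cut on its tail. The fish will go promptly into aerated seawater at the chosen concentration for two minutes. I will verify that concentration by plate count.

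Should each formulation have its own tank? That would tangle tank effects with the ranking. Uninjured fish rarely pick this infection up from neighbors, so I will put equal numbers of all four marked groups in every tank, at about 22°C. Cut fish might catch it more readily, which means I need wounded, sterile-bath fish in those tanks and on separate water. I will also log any drops or bruises.

We will euthanize moribund fish and run kidney culture and PCR on them and the survivors. I will rank by relative percent survival, 100 × (1 − vaccinated mortality/placebo mortality), noting that a formulation acting mainly at the skin could be undervalued.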